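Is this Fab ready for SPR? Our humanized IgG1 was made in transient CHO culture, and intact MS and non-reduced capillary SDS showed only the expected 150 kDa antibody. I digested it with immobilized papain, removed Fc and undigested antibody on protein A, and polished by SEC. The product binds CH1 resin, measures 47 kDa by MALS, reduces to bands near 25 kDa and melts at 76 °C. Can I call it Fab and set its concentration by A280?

Yes, you can. Those readings are ambiguous when Fd and light chain are co-expressed, because some heavy chains escape BiP retention as Fd homodimers with the size, resin binding and stability of Fab. Your fragment, however, was cut from IgG already verified as pure. Each arm had its light chain before digestion, and papain does not swap partners. Your routine checks are therefore enough. Divide A280 by the path length and the Fab's molar extinction coefficient, prepare your dilutions and go ahead with SPR.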